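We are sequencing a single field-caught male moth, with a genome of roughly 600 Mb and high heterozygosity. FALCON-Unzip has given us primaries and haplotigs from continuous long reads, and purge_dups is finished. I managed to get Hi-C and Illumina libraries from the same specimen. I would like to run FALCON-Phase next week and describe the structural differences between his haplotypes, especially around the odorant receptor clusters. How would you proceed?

Your priority is getting each haplotig through placement intact. FALCON-Phase ordinarily retains just the portion between its outermost alignments. If a haplotig ends within a receptor expansion unique to that haplotype, those genes may be dropped without warning. In a structurally diverse genome, such losses can total a few percent of the assembly.

Begin with a Merqury spectrum of the purged input. Then run default placement and mincing, and calculate input length minus minced length, setting aside whatever unplaced haplotigs explain. A negligible remainder means that you need no patch.

If it is substantial, modify the coordinate conversion script to write haplotig start = 0 and haplotig end = haplotig length. Continue to take the primary location from the alignment. Repeat mincing, map Hi-C and phase. Pool the phases for another spectrum, in which missing heterozygous k-mers should stay near baseline.

Request both output formats. Scaffold with pseudohaplotypes, but call variants from unzip-style haplotigs against the phased primaries, where copied sequence cannot masquerade as homozygosity.

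Support for the patch is narrow and concerns retention only, so inspect depth and junction-spanning reads at each receptor difference.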